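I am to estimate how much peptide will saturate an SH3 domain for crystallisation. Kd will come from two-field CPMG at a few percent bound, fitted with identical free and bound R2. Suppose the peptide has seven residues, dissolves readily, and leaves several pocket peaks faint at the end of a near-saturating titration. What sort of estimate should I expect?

I would be prescribing a baseline, and signal that a baseline cannot accommodate spills into other estimates. In fluorescence-guided surgery, denying that leaked lamplight can tilt the background upward probably makes weak tumour signals read low.

Here, unmodelled bound relaxation would reduce the fitted population, so I should expect to overestimate the peptide needed. Even seven weakly held residues can shuffle between bound conformations, lifting R2 enough to inflate Kd perhaps tenfold while |Δω| stays correct.

I will check that the faintness exceeds residual free-bound broadening, and base the recipe on Kd from titration lineshapes. For the dispersion, I will fix the population from that Kd and the total concentrations, and fit bound R2 independently.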